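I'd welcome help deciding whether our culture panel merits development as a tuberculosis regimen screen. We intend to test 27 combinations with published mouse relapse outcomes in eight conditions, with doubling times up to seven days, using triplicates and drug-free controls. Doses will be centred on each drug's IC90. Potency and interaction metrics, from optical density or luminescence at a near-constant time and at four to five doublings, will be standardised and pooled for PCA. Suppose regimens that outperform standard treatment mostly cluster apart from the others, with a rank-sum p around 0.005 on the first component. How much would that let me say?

Let's start in the well and follow the signal to that p-value. Drug acts on cells, and we record turbidity or light relative to untreated growth. We leave behind the rare survivors that cause relapse, along with tissue penetration and immunity. That limits mechanistic claims, but it would tend to weaken an association with mouse outcomes rather than create one.

Next we choose when to read. At a fixed time, slow cultures have completed fewer doublings and offer less dynamic range. At four to five doublings, the slowest have waited 28 to 35 days, allowing more drug decay. Could timing manufacture the separation? It would have to shift better regimens differently from worse ones, whereas every combination shares the same schedule within a condition. We also include both readings and standardise each metric. Timing may change individual scores, but it is unlikely to create the overall pattern, and we can compare the two sets using data already collected.

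Then the curves become potency and interaction metrics, and PCA compresses them. It never sees the relapse labels, so having many features does not let it fit the outcome. A p-value of 0.005 on the first component would also survive correction for inspecting a few components.

Finally, we treat the 27 combinations as separate observations, although they share drugs. If one strong drug appears in most winners, the component could partly be recognising that drug. Some such dependence is likely and makes the p-value optimistic, so we should colour the plot by drug and check whether separation persists within shared backbones.

We could say that the panel carries information associated with mouse relapse performance in this set, which is enough to merit development. We could not yet quote predictive accuracy or claim clinical benefit. The next step is to fix a classifier and test it on new combinations, including drugs absent from training.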